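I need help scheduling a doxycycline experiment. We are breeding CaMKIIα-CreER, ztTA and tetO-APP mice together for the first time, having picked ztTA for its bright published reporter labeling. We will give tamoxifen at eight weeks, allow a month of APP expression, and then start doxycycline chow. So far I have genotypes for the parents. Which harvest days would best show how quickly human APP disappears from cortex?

A decay curve arises only if Cre excises the stop cassette, the converter makes tTA, and tTA first drives APP. Despite its strong promoter, ztTA can yield no detectable cortical transgene in this cross, leaving doxycycline nothing to suppress. Start with ROSA-LNL-tTA, expecting total APP around two to three times endogenous. That preference rests on limited evidence, so blot about four induced triples with human-specific 6E10, alongside untreated triples and a positive lysate. Once you see induced protein, try harvesting on days 0, 2, 4, 7 and 14.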